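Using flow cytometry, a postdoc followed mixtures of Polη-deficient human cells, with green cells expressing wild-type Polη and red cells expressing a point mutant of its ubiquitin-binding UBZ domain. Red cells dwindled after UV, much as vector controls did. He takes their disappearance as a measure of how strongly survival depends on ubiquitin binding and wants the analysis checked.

Most people would first swap the colors and gate for equal expression. Neither reveals whether the mutated UBZ is worse than none: such mutants can accumulate poorly on chromatin while a nuclear-targeted truncation rescues considerably. He should compete residues 1–511, with a nuclear localization signal added, against full-length Polη mutated in the PCNA-binding box PIP2. He should repeat this with all PIP boxes disabled to expose redundancy, and blot every line's chromatin with and without UV. If the point mutant is depleted and fares worse, the truncation gives the better, though imperfect, estimate.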